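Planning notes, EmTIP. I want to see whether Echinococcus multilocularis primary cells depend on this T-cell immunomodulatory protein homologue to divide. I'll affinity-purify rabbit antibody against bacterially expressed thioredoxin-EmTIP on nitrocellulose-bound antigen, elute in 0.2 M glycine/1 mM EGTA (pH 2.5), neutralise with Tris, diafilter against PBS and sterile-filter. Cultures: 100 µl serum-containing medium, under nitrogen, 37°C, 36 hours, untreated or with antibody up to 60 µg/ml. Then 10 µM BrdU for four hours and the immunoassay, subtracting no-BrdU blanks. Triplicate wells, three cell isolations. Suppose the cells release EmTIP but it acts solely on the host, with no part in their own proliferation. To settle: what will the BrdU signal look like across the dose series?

If EmTIP acts only on the host, neutralising it in a parasite cell culture removes nothing the cells need for DNA synthesis. Any slope would have to come from something else that increases with the antibody dose, so I'll follow what goes into the wells.

The elution buffer is my first thought, because acid or calcium chelation could disturb these aggregating cells. But the eluate is neutralised and diafiltered, which removes glycine, Tris and EGTA. Even a rough hundredfold exchange followed by tenfold dilution leaves about 1 µM EGTA against millimolar calcium. The PBS itself would matter only with a dilute stock. The top dose is 6 µg per well, or 6 µl at 1 mg/ml, which should be harmless. If it took tens of microlitres, I would concentrate the stock or equalise PBS across wells.

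Next I wonder about passengers from the bacterial antigen, namely endotoxin and antibodies against thioredoxin. Washing the immobilised antigen should limit endotoxin carryover, and I have no reason to expect macrophage-like sensitivity from cestode cells. Antibodies to the bacterial tag would have to cross-react with a divergent, mainly intracellular parasite protein and reach it in living cells, which seems unlikely.

Could antibody bound to any surface EmTIP kill cells through complement? That would mimic a growth requirement, but it needs dense surface binding and active serum. Culture serum is commonly heat-inactivated, and fetal serum is weakly lytic anyway, so I would worry only with fresh, unheated serum.

I expect an essentially flat dose series. The blank-subtracted BrdU signal should stay near 100% of the untreated value up to 60 µg/ml. The three isolations may differ in absolute signal because their content of dividing germinative cells varies, but there should be no consistent dose-dependent decline within them.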